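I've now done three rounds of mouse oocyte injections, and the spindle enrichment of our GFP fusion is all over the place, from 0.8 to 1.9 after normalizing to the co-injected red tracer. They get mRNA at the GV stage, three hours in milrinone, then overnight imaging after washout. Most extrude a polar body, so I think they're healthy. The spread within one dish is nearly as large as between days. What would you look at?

My best bet is variable expression. The tracer reports injected volume, but not translation, and once spindle binding sites fill, extra GFP just raises the cytoplasmic signal.

First check that you're dividing the spindle-to-cytoplasm ratio in green by the same ratio in red, after subtracting background. Simple green over red at the spindle mostly measures expression. Then work through these in your existing movies:

1. Plot enrichment against cytoplasmic GFP. If the brightest oocytes are least enriched, suspect saturation and use less mRNA. If the dimmest scatter most, suspect background, and subtract autofluorescence measured in uninjected oocytes.

2. Align each movie to its own GVBD. Oocytes in one dish can be an hour or more apart, and recruitment may change as the spindle matures. If the traces converge, compare at one stage, such as six hours after GVBD, averaging three frames. Analyze those that never extrude a polar body separately.

3. Plot enrichment against spindle depth and tilt. Deep or end-on spindles are easily mismeasured. Take stacks at 2 to 3 µm steps, use nearby cytoplasm in the same plane, and exclude the chromosomes. Outlining with about 50 nM SiR-tubulin avoids choosing regions by GFP.

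4. Look at the red ratio alone, which should vary little between oocytes. If the tracer is punctate or uneven, spin it before loading or switch to mCherry mRNA.

For the next round, I'd inject your current concentration alongside threefold and tenfold dilutions from one polyadenylated mRNA batch, with about 15 oocytes each. If GFP climbs steeply overnight, extend the milrinone hold to around six hours for all groups. Include a few with GFP alone, which should cluster near 1. If those scatter too, the problem is in the imaging or analysis.

If only the fusion still varies at matched stage and expression, stain for the endogenous protein in uninjected oocytes to see whether the variation is real.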